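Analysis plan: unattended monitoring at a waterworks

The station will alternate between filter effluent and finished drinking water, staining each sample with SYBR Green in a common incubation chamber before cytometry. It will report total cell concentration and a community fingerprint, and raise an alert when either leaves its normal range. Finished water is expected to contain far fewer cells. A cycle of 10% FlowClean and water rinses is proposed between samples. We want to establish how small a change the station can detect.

Alert limits will be set only after the wash has been validated. In pure-culture DAPI work on the OC-300, 10% or neat FlowClean slightly distorts Kocuria rhizophila fingerprints despite double rinsing, and we suspect protease residue. There, 1% cleans comparably to 10% without the distortion. For mixed communities in SYBR Green, that makes 1% a candidate to test.

One batch of filter effluent will be divided among three washes: water, 10% cleaner, and 1% cleaner (20 mL plus 1,980 mL of ultrapure water). Each will cover every port, chamber and syringe after every measurement, followed by two ultrapure rinses. After an initial background blank, we will run a few alternating sample and blank pairs per wash, compare fingerprints against the water series, and calculate:

Carryover = (blank concentration − background concentration) / previous sample concentration.

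The OC-300 retains about 1–4%, and anything similar here could noticeably inflate finished-water counts. Alert limits will therefore allow for our measured fraction multiplied by the preceding effluent concentration.

The station will enter service on 1% if community fingerprints are unchanged and no other wash cleans appreciably better.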